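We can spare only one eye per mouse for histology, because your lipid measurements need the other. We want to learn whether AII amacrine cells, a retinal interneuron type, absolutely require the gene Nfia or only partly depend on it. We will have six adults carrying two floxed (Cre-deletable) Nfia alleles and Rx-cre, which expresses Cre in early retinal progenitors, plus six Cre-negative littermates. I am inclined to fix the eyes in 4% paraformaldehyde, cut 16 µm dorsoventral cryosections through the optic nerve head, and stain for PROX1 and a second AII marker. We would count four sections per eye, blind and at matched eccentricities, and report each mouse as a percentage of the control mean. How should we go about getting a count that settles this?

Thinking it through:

An absolute requirement predicts no AII cells in tissue lacking Nfia, whereas partial dependence predicts some, so the answer rests on what any survivors mean. At roughly 3,000 to 4,000 AII cells per square millimetre, a section 4 mm long and 16 µm thick holds about 200 to 250. Four give around 900 per control eye, and a 5% remnant would give 45, with a counting error near seven. Cell numbers are therefore adequate.

Misidentification could create false survivors, since PROX1 also labels horizontal and bipolar cells. Requiring the second marker and a position at the inner edge of the inner nuclear layer should largely remove that problem.

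Incomplete deletion is harder to dismiss. Rx-cre can recombine mosaically, and an early progenitor that escapes leaves a patch of normal retina. If 10% of the tissue escapes, an absolute requirement yields about 90 cells, or 10% of control. Complete deletion with partial dependence could yield exactly the same count. Neither AII marker distinguishes these cases, and more mice would not help.

Sectioning compounds this risk. Four sections cover about 0.25 of the retina's 15 square millimetres, under 2%, all along one meridian. Patches a few hundred micrometres wide could be hit or missed by chance, and a percentage per mouse would hide whether survivors cluster within them. The other eye will be unavailable for checking.

Escape from Cre is thus a credible enough risk to change the plan, although its extent here is unknown. Prepare the histology eye as a flat mount, stain for NFIA alongside both AII markers, and map the whole retina, counting blind at matched eccentricities separately within NFIA-negative and NFIA-retaining territory. Define those territories by NFIA in neighbouring cells, such as Müller glia, since astrocytes originate outside the retina. Survivors confined to NFIA-retaining patches would strongly support an absolute requirement, while NFIA-negative AII cells spread through deleted territory would show partial dependence.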